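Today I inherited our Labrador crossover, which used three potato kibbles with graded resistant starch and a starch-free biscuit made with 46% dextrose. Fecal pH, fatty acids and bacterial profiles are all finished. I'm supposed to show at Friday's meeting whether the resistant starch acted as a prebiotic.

That biscuit is nearly half sugar, enough to risk diarrhea, probably osmotic. Its feces could show high pH, depleted fatty acids and unusual bacteria because the dogs were unwell, flattering the potato. I'll check stool scores by diet before plotting anything. If the biscuit caused diarrhea, I'll say so and compare only tolerated kibbles. At low levels, fourfold more resistant starch may scarcely change total acids or microbiota. Reports conflict, though, so I'll test that here, and normal biscuit stools would ease my worry.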